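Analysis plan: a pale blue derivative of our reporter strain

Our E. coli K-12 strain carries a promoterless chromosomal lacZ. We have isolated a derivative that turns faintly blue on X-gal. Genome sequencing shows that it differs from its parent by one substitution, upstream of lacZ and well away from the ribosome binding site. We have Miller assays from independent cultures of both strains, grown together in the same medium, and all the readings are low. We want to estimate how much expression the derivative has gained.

We will subtract the parent's mean from the derivative's mean, as usual.

Low readings call for care over the baseline when a fragment has been cloned in front of a reporter. Added DNA can block read-through, disrupt a junction promoter, or change the message's stability or translation. The empty reporter may then read above the fragment's own background and conceal a weak promoter. Such experiments need the same fragment with its −10 elements inactivated by point mutations.

Here, nothing was inserted. The strains differ at one base and have identical spacing and junctions, so the parent is already a matched control. No further construct is needed.

Each independent culture will count as one replicate. We will calculate the standard error of the difference as √(SE₁² + SE₂²), using the standard errors of the two means, and report a 95% Welch confidence interval. An interval wholly above zero will support a gain in expression. Any claim about where transcription begins will await start-site mapping.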